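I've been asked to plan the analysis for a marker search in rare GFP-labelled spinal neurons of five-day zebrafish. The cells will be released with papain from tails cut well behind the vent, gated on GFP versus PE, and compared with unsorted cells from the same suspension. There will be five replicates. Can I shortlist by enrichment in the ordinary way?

A ranking inherits whatever the selection lets through, and with only one label, any similarly glowing cell donates its genes to my list. At this age I think of the pancreas. In whole-larva sorts its abundant enzyme transcripts can come first, above stress genes and far above true markers, probably from co-sorted cells that gating and microscopy miss.

But those cells have to be in the tube. The pancreas, liver and intestine all lie in front of our cut, so neither sample contains them. I don't need a digestive-gene filter or an enzyme pilot. I'll rank by enrichment across the five replicates and send the leading candidates for routine in situ confirmation.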